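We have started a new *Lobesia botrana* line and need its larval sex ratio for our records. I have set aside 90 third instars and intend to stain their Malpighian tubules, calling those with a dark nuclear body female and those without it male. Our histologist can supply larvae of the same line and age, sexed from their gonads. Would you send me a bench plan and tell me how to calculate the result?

Your scoring rule suits this material. The body is formed by W chromosome copies, and its absence becomes misleading in fifth instars of this species, whose highly polyploid nuclei may show little or no body even in females. You have third instars, in which it is clear, so go ahead as planned.

1. Dissect out the Malpighian tubules, keeping each larva's tissue on its own numbered slide so that animals cannot be mixed.

2. Fix the tissue briefly in Carnoy fixative and stain it with 1.5% lactic acetic orcein. Add a coverslip and examine it under a light microscope. Expect oval nuclei at this age.

3. Process the histologist's larvae in the same session, and have someone code their slides so that you read them blind. These are your routine controls. The females should reliably show a body and the males should not. If they do not, resolve that before calling any negatives.

4. Examine many intact nuclei from every larva. Look for a dark body that recurs from one nucleus to the next, since an isolated speck could be precipitated stain.

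5. Enter an animal as female when the body is consistent, even if it is small. With the controls reading correctly, enter a well-stained animal without a body as male. Note any damaged or unreadable preparation separately.

6. Divide the number of females, F, by 90. If U preparations were unreadable, give the range from F/90 to (F+U)/90. When using the sample to describe the whole line, add a binomial confidence interval. For a roughly even ratio at this sample size, the 95% interval extends about ten percentage points either way.

Put the instar in your records beside the result. You do not need to confirm each male by its gonads, rear extra larvae to pupation, or adjust the count for missed females.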